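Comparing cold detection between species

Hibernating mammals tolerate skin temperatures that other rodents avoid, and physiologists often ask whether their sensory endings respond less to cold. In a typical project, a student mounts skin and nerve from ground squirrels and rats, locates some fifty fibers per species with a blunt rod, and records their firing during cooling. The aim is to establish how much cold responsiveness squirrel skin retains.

Samples of this size can overlook a class comprising one fiber in twenty, including fibers the rod could activate. If these are the strongest cold responders, the skin appears misleadingly insensitive and species differences may vanish. The student should therefore also search both species by passing ice just over skin held at 33–35°C, avoiding contact. The warmth keeps fibers with high threshold temperatures detectable. Effort should be comparable, and each find should receive controlled cooling. Because ice selects strong responders, prevalence must still come from the rod sample.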